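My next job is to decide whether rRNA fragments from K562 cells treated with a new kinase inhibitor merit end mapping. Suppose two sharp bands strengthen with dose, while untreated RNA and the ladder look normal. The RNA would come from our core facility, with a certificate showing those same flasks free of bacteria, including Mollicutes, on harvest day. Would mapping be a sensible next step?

Sharp bands can mislead when a culture carries Mycoplasma. In doxorubicin-treated A2780 cells, infection replaces the usual smear with discrete fragments, which is why an untested culture needs a PCR and a positive one needs repeating in clean cells.

Here, though, the certificate covers Mollicutes, the class containing Mycoplasma, and applies to the actual flasks at harvest. These would be treatment-dependent bands from verified clean cells, so the ordinary reading holds. I'll pursue them as specific cleavage and map the ends of both fragments.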